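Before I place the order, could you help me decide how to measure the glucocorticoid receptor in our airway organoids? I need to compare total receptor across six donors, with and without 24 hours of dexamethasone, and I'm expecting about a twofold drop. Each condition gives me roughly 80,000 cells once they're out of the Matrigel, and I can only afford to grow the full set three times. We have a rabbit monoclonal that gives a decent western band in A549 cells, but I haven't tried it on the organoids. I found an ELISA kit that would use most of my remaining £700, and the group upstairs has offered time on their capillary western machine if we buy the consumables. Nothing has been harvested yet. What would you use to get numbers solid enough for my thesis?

I'd use the capillary western, provided your antibody passes a pilot. Your 80,000 cells should yield several micrograms of protein, enough for perhaps one conventional lane but several capillaries. Your 36 samples in duplicate would nearly fill an ELISA plate with standards, leaving little for validation. Get a consumables quote first, allowing for a pilot and three runs.

Remove the Matrigel with cold recovery solution and wash well, since leftovers inflate protein measurements. Lyse in about 20 µl RIPA with protease inhibitors and sonicate briefly. Dexamethasone moves the receptor into the nucleus, so poor extraction could mimic your expected drop.

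Pilot spare organoids alongside A549 cells with and without dexamethasone. Try lysate at 0.1 to 1 mg/ml and antibody at 1:25 and 1:100, looking for a peak near 95 kDa whose area halves when you halve the load. Even strong detergent doesn't guarantee full recovery, so also lyse matched A549 pellets with the NaCl raised to 300 mM, diluting to the machine's salt limit. If that recovers more receptor, use it throughout.

Run each set of twelve together and normalize to total protein. Average the three log treated/vehicle ratios for each donor, then test them against zero, with six donors as your n.

If the antibody fails in capillaries or consumables cost too much, a fluorescent western with narrow wells can resolve twofold. I'd buy the ELISA only if neither is sensitive enough.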